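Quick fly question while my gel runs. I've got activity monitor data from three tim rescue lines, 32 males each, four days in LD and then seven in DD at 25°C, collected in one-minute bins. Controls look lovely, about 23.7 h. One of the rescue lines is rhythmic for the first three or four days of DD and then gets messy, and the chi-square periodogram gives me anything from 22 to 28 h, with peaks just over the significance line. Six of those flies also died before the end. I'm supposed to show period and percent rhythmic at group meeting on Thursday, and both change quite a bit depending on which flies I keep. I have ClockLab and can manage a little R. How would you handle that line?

I'd present that line as initially rhythmic, then damping in DD, which may mean partial rescue. The 22 to 28 h spread is probably mostly noise, since barely significant peaks give unreliable periods.

Fix your rules now and apply them to every genotype:

- Exclude flies that died before the end, checking actograms for the last real activity, and report how many. Decline before death can mimic damping.
- Rebin to 30 minutes and analyse DD days 2 to 7, searching 18 to 34 h.
- Use your lab's rhythmicity cutoff, or a peak at least 10 above the significance line, and check that it sorts the controls sensibly.
- Report percent rhythmic among survivors, with counts, and period only for rhythmic flies. If just a handful qualify, show the points without a mean.
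- Compare rhythm strength in DD days 1 to 3 and 5 to 7, using ClockLab's FFT. Those windows are too short for precise periods.

For Thursday, show representative actograms, each fly's period and power, and percent rhythmic at a stricter and a looser cutoff. Look at individuals before averaging, because flies drifting out of phase also flatten a group trace.

Afterwards, repeat with young males for 12 to 14 days of DD. If only this line damps again, check its TIM levels.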